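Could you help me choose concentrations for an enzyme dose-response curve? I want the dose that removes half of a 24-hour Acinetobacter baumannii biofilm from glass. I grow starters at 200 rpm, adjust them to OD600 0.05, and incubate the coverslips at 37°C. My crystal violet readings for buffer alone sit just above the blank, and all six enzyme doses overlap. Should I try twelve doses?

Readings crowd together like this when there is little biofilm to remove, and your shaken starter is a likely cause. Its history persists after dilution to a fixed OD, so extra doses would share the same narrow range.

Grow the starter unshaken for about 24 hours at 37°C, mix, and dilute straight to 0.05. Expect considerably more biofilm. The exact gain is uncertain, so check it with three independent cultures per condition, matched for age and OD. Once buffer controls stand well clear of the blank, repeat your six doses using only static starters.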